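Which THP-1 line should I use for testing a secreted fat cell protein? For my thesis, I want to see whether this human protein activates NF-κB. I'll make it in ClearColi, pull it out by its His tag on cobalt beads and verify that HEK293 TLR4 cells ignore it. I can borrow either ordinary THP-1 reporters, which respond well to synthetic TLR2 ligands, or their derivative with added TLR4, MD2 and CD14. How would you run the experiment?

Borrow the derivative, and test your protein both before and after polymyxin B resin. ClearColi protein that HEK293 TLR4 cells ignore still strongly activates that line, and the resin strongly reduces the response. The parent responds only weakly, for all its sensitivity to synthetic TLR2 ligands, so a quiet result there would not show that your preparation is clean.

The same protein made in HEK293 cells leaves the derivative silent, which points to bacterial contaminants, though their identity is unknown. Use mammalian expression from the outset if you can. If you stay with bacteria, here is the procedure.

Begin by dialyzing into phosphate buffer with 150 mM NaCl at pH 7.4, and hold back an untreated sample. Rinse 200 µl of polymyxin B resin twice with endotoxin-free PBS. Combine it with 1 mg of protein in 1 ml, rotate continuously at room temperature for 8 hours, and take out the beads. Find out how much protein remains and whether it still functions before you process the rest.

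For the assay, plate the derivative at 50,000 cells in 100 µl and stimulate for 24 hours. Dose the two samples by measured protein concentration, making them equal. Otherwise, simply losing sample will look like cleaning it. Run buffer, a lipopeptide and ultrapure LPS on the same plate. Don't use standard LPS, which turns on even reporters lacking a TLR4 response.

This all rests on one cobalt-purified protein, with the resin's benefit shown on one clone, so your own comparison matters. Don't assume that treatment removes everything.

If the controls work and untreated protein does nothing, the assay shows no need for resin. If it gives a signal, treat it, retest and confirm on the cells your thesis concerns. If a signal persists, hold the claim until you have compared a mammalian-made version.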